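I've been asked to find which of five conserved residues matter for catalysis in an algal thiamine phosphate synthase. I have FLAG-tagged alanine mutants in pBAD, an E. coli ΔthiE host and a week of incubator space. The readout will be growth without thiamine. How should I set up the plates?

Growth here reports on something needed in minute amounts. With a response that easily satisfied, a mostly disabled source can look fully functional. Plant cells show this when the mere leak from an uninduced hormone gene promotes callus growth.

My weak source would be a crippled synthase, and overproducing it could make a catalytic residue seem unnecessary. I don't know that thiamine behaves this way, but biotin does: an esterase stripped of its serine nucleophile can still complement when induced.

So I'll pour thiamine-free 0.2% glycerol plates with no arabinose and with 0.02%, plus thiamine plates for viability. I'll score without inducer, as long as wild type grows well and empty vector fails. If wild type needs arabinose, it gets the minimum. Mutants rescued only by induction will join the outright failures on my list for purification.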